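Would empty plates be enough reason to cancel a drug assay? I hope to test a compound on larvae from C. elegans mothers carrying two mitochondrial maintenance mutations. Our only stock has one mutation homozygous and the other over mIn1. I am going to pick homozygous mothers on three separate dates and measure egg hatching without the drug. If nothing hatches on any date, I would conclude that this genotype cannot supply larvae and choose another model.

All three dates draw on the same mIn1 stock, so you have three repeats of one derivation. That matters because the DNA repair double mutants mus-81; him-6 and slx-1; him-6 produce no viable progeny out of nT1 stocks but can be propagated out of hT2 stocks. If the balancer itself is to blame there, picking mothers that have lost it is evidently no protection. Your pair could well be truly lethal, but repeat dates will not decide it.

Should your plates stay empty, write down "no hatching from the mIn1-balanced stock". Outcross to wild type, obtain double heterozygotes with no balancer, single their offspring and identify the double homozygotes by genotyping after they have laid. Count eggs and hatchlings in about ten complete broods, with mothers from the old stock running in parallel. Keep any larvae to see whether they mature and reproduce. If the rebuild needs a balancer, try one other than mIn1.

Change models if both derivations give nothing. If the new line breeds, use it for your drug assay.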